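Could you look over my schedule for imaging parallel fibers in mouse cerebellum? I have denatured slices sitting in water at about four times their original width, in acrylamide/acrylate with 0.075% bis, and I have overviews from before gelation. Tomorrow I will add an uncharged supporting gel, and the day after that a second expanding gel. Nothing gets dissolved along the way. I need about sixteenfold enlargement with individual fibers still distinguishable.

Add three and a half hours ahead of each casting. As scheduled, each new gel can graft onto unreacted vinyl ends of bis in the previous one. Those ends cannot be washed away, and the resulting ties may limit swelling or warp closely packed fibers.

1. Tomorrow, first exhaust those ends in monomer-free water with 0.2% APS and 0.2% TEMED, rocking for 2.5 hours at 37 °C.
2. Clear the initiator with water for 30 minutes at 37 °C and another 30 at room temperature, to prevent premature setting.
3. Cast the supporting gel. If you need antibodies, allow extra time to stain and re-expand just before this.
4. Repeat steps 1 and 2 the next day, because the support introduces fresh vinyl ends. Check any fluorescence afterward.
5. Soak in the final monomers, polymerize, and swell in water.

How much this helps has not been isolated from other recipe choices. Carry an adjacent slice through untreated, register both to your overviews, and compare enlargement, warping and fiber continuity.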